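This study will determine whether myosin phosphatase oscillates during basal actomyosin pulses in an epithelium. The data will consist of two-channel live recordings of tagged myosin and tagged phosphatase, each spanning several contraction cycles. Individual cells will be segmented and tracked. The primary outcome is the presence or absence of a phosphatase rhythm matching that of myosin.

The usual first choice would be to average over each cell or its interior. However, phosphatase can relocate toward accumulating myosin while its basal total holds steady, so broad masks offset enrichment with depletion. We will therefore sample a small square within the brightest medial patch of time-averaged myosin, fixed in cell coordinates. Its bleach-corrected, mean-normalized trace will be compared with the whole-cell trace. A rhythm confined to the square will suggest redistribution, and a rhythm in both will suggest net recruitment. Because tissues may differ, any negative conclusion will require both measurements.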